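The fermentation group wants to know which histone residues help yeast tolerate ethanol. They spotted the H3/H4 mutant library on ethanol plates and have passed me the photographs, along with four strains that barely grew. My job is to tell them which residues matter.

I can't name residues yet. These stocks could have diploidized or gained other mutations, and respotting would carry those along. Even a striking defect can vanish or worsen in a rebuilt strain. I'll integrate each allele into a fresh haploid, make a matching wild type, and test several independent isolates with and without ethanol. Before any cross, I'll compare DNA content with haploid and diploid standards by flow cytometry, since diploidized stocks still mate. A residue makes my list when its defect returns and segregates with the allele.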